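Scoring broken axons and missing cells is meant to reveal whether a worm's neurons are damaged. In young adults expressing APOE4, it misses the damage to egg-laying neurons. Egg laying fails while the cells remain, their axons developing hooks and bends for reasons not understood.

The general point is that a test which insists on one particular outcome undercounts a process that can occur without it.

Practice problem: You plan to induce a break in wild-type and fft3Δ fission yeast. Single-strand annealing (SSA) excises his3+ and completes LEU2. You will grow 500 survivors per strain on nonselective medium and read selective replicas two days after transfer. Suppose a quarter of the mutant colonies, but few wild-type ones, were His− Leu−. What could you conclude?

Here too, detection depends on an outcome that need not follow the event, so true cases can drop out.

| Part | Worm | Yeast |
|---|---|---|
| Event | Neuronal damage | SSA |
| Required sign | Breakage or loss | Growth without leucine |
| Missed case | Intact, bent axon | Repaired, Leu− colony |
| False conclusion | No harm | Switch to end joining |

The match is one of logic only. Why repaired yeast fail is unknown, although slow growth and marker silencing are possibilities.

Answer: That quarter is unassigned. Any or all of it could be SSA, because this mutant can carry the product without growing on the replica. To decide:

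- Recover at least 10–20 double negatives per strain from the nonselective plate, and sequence their junctions.
- Reassign the class in proportion to the results, giving a binomial interval.
- Look for delayed SSA by qPCR across the rebuilt junction at several times up to 24 hours, comparing it with qPCR across the break site, since slow cutting also delays product.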